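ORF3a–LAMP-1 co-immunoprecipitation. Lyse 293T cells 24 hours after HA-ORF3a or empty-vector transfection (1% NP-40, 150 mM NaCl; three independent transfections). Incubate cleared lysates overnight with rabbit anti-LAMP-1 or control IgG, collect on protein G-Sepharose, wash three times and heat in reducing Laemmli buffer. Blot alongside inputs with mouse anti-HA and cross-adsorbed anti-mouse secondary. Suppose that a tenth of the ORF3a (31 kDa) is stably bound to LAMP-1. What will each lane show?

Follow an ORF3a molecule through your protocol. After 24 hours it sits in a membrane, and at lysis NP-40 replaces most of the surrounding lipid. It then spends the night diluted in detergent, presumably cold. A weak partner could drift away during that wait or the washes, but a stably bound one should stay with LAMP-1, which protein G collects efficiently through the rabbit antibody.

An unbound molecule could meanwhile stick to beads or IgG. To mimic your result, it would have to do so about as often as it arrives with LAMP-1. That is unlikely after clearing and three washes, with a tenth of the pool specifically bound, and the control IgG lane would reveal general stickiness.

Heating in reducing buffer finally releases ORF3a alongside abundant rabbit heavy and light chains, near 50 and 25 kDa. The light chain runs fairly close, but a secondary cross-adsorbed against rabbit IgG should barely see it, and any residual signal would also appear in the empty-vector pulldown.

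Expect a strong HA band at about 31–33 kDa in the HA-ORF3a input, and a clear band at the same position in its anti-LAMP-1 pulldown. The matching control IgG lane should be blank or very faint. The empty-vector input and both its pulldowns should lack that band. The specific pulldown will contain at most a tenth of the starting ORF3a, so against a 5% input it could be up to twice as intense, and less with incomplete capture. LAMP-1 itself will be invisible on this anti-HA blot.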